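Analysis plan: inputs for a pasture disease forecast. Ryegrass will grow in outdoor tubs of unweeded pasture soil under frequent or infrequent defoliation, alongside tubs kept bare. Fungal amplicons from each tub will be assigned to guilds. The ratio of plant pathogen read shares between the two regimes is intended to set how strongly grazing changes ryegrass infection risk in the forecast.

Because one fungus, possibly living on a weed, can produce most of this ratio, we will estimate it with and without the dominant responding taxon and report both effect sizes. We will check the leading taxa's identities and published hosts. Absence from bare tubs will not count as host evidence. A fading effect will be credited mostly to that taxon, and uncertain hosts will prompt separate inspection of ryegrass and weeds for infection. Only a response among plausible ryegrass pathogens, including the dominant taxon if it qualifies, will go forward for testing as a forecast input.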